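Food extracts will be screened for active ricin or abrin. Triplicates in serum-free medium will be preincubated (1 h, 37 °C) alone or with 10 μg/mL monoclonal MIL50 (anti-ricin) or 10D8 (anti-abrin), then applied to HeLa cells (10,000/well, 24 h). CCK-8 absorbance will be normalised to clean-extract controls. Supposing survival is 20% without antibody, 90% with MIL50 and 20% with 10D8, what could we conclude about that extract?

We would conclude that the extract contains biologically active ricin, which accounts for most of its toxicity, with no evidence of active abrin at this dilution.

The fall to 20% survival shows cytotoxic activity, and rescue to 90% by MIL50 identifies its cause. Food components can also harm cells, but an anti-ricin antibody would not reverse that damage. Nonspecific protection by added protein is excluded because 10D8, at the same concentration, did nothing. The remaining 10% is compatible with assay variation or incomplete neutralisation and does not imply a second toxin. With consistent triplicates, the extract will be reported as positive for active ricin.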